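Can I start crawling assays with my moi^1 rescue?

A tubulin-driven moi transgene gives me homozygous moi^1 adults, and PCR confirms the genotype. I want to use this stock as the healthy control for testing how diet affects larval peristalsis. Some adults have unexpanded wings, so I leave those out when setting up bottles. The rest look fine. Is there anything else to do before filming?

Rebuild the stock with the complete moi–dTgs1 genomic fragment, keeping your tubulin promoter and both coding sequences functional. The two proteins share a transcript, and moi^1 costs the fly roughly half its dTgs1. Your transgene fixes lethality but leaves that deficit, which can slow larval contractions and prevent wing expansion. Against an already slow control, a harmful diet could look harmless. Catalytically dead dTgs1 will not solve this.

Before filming, blot dTgs1 in several independent larval preparations from wild type, unrescued mutants and both rescue stocks. Normalize to a loading control and set wild type to 1. Expect your present stock to stay low and the new one to recover.

Count wings on every adult, because the flies you discard are evidence of incomplete rescue. Then compare contraction rates with wild type of matching background. To rule out excess dosage, test zero, one and two copies in wild type with insertion-site controls.

Why dTgs1 falls is unknown, so measure it afresh if you switch alleles.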